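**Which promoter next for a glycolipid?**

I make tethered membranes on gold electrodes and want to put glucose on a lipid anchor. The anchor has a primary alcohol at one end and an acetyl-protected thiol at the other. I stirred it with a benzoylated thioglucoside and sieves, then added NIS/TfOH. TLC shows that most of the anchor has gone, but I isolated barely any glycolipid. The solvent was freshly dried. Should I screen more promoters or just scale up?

Change the order of addition before doing either. Your protected thiol is a thioester, and a reagent chosen to attack the donor's sulfur may attack that one too, however long the chain. Losing the anchor spot does not prove it coupled. Even p-TolSCl/AgOTf can fail when both partners are present, yet it can give something like 70% if the donor uses it up first.

Stir just the thioglucoside in dry dichloromethane (0.1 M) over 4 Å sieves for 30 minutes. At −78 °C, add 3 equivalents of AgOTf in 1:1 ether/dichloromethane, followed five minutes later by 1.0 equivalent of p-TolSCl. Measure carefully, since any surplus will be waiting for your lipid. When the donor spot disappears, run 0.9 equivalent of dissolved anchor down the cold wall. Let it reach −20 °C over an hour, and quench with diisopropylethylamine once the anchor is consumed.

This explanation is an inference from limited experience with sugar acceptors. Test your lipid on a small scale, looking for the correct mass and the S-acetyl singlet near 2.3 ppm.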